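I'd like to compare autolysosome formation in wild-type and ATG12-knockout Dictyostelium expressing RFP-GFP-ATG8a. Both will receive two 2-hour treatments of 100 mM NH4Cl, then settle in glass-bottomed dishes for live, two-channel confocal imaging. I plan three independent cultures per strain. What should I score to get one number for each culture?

Any reporter can hide activity if its signal depends on a further reaction that the cells skip. With this one, that matters on blots: RFP and GFP can remain joined after ATG8a is lost, so looking for free GFP can give nothing in either strain and conceal the defect.

Your measurement needs no cut between the fluorophores. Acid quenches GFP while RFP keeps fluorescing, whether or not the two are attached.

Use the standard count, with identical imaging settings for both strains. For each culture, divide the red-only puncta, which are the autolysosomes, by red-only plus yellow puncta. Expect a lower fraction in the knockout, with some autolysosomes remaining.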